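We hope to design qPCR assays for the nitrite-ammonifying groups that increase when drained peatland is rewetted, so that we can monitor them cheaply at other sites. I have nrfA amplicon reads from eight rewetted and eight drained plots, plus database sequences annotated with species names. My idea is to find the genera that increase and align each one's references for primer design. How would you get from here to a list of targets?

Define your targets by gene clade. A genus can hold several divergent nrfA clades, making its alignment a poor basis for primers. Each clade can also span phyla, which divides classifier votes and may leave your best targets labeled simply Bacteria.

1. Establish the clade of each reference copy on a protein tree containing published clade members. Leave uncertain copies unassigned, and include environmental clones with their missing ranks padded.
2. Put the clade in front of every name in the lineage, from `CladeX_Bacteria` down to `CladeX_Genus`. This gathers support for the clade and keeps unlike genes apart.
3. Build OTUs with OptiClust, initially at 97%, since greedy algorithms can lump responders with nonresponders.
4. Classify the representatives, trying a bootstrap cutoff of 50. This labeling has had little validation, so refine the cutoff using error rates on references excluded from training.
5. Find the OTUs that increase with rewetting, and record their clade and deepest supported taxon.

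Confirm those OTUs on the tree, then align them with their closest gene relatives to design your primers.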